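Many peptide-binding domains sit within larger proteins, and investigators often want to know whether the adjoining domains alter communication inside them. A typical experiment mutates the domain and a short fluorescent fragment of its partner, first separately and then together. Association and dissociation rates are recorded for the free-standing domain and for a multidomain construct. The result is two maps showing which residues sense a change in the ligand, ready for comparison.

Measure both maps again with a longer, natively extended peptide before assigning any coupling to the adjoining domains. The ligand and its label are part of the system being mapped, so extension can erase strong distal couplings and bring the maps closer together. Neither similar affinity nor recurrence at a second ligand position excludes this.

Keep the mutations identical, covering at least the cycles you will interpret and a few near zero. Obtain Kd = koff/kon from phases belonging to one conformation. Coupling is RT ln[(Kp × Kl)/(Kw × Kpl)], where p, l, w and pl denote protein mutant, ligand mutant, wild type and double mutant. Negative values indicate greater-than-additive weakening.

For each length, take multidomain minus isolated coupling and propagate replicate errors. Gaps below roughly 0.2–0.3 kcal/mol are unconvincing. A gap found at both lengths supports a role for the neighbors, whereas one confined to a single peptide describes that complex only. Evidence on length dependence is limited, so let this comparison establish its size and direction in your system.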